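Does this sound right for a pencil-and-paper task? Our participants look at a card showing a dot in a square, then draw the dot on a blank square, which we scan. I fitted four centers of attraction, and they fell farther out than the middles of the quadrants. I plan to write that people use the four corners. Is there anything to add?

"Four corners" would present your own setting as a finding, and it may be an undercount. On paper as on screen, a fit collapses neighboring or elongated regions into however many points you request.

Print each response as a new participant's card, so that biases accumulate. Run about 500 such chains from random starts for roughly 20 generations, until the distribution stabilizes. Map the final density with Gaussian kernels around 0.025 of image width, expecting uneven concentrations toward sides and corners. Try other widths, and report your count as conditional on smoothing and looking time.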